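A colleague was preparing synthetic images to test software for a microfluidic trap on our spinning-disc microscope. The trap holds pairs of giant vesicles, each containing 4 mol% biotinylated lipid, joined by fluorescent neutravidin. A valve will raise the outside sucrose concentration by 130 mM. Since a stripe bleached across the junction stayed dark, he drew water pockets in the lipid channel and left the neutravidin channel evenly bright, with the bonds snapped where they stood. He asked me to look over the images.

The neutravidin channel needs redrawing, with a dark hole at every pocket. The bleached stripe shows only that thermal motion fails to move the bonds. A growing blister stretches them, creating a far steeper chemical potential gradient that drives them, intact, toward close contact. Even this nearly saturated layer gives way. Software tuned to the present images could discard real blisters as staining defects.

I would rebuild the images as follows.

1. Confirm that the osmotic pressure jump ΔΠ exceeds roughly c√(k·kBT), where c is bond density, k is bond stiffness and kBT is thermal energy. For this linker, 130 mM should suffice.

2. Remove essentially all linker signal from each blister, and keep the surroundings fairly even, without prominent rims. Enlarge the junction by about the blister area. Multiply its brightness by initial area divided by remaining adhered area, which may be close to one.

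3. Let blisters reach inward by a fraction of the radius that scales as √(D/(RKΔΠ)). Here D is solute diffusivity in the gap, R is junction radius and K is membrane water permeability.

4. Scale their size, spacing and distance from the edge as √(αz/K), where α is Darcy water mobility and z is gap height. Crowding lowers D and α, so draw small, closely spaced holes around a largely intact centre. Vary the sizes generously, because these scalings have only qualitative experimental support.

On the instrument, record both channels from the first seconds and check that holes coincide with membrane domes. Sum the background-subtracted linker intensity over the adhered area. A steady total supports displacement, while a loss beyond photobleaching suggests breakage. Evidence for conservation is still limited, so this check matters.

Finally, label the images as early frames. Over several to tens of minutes the driving force fades, the bonds appear to arrest again, and blisters may bud.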